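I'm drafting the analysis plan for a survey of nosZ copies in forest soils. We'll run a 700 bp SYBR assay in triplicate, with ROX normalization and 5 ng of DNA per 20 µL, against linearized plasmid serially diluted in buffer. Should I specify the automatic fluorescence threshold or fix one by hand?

You will be comparing signals that rise in two quite different backgrounds. If they rise at different rates, the distance between them depends on where you measure it, and no choice of line repairs that.

Your soil wells are rich in DNA and your standards nearly devoid of it. Shallower amplification curves in the standard wells would inflate the soil counts, by an amount that shifts with the threshold.

Long SYBR products can amplify much less efficiently at very low total DNA, even though the calibration plot looks sound. Write 0.05 ng/µL of non-target carrier into the master mix for all reactions. Specify that efficiencies be calculated well by well from unsubtracted, ROX-normalized data, and that standards and samples must agree. Then recalculate copies at thresholds spanning a tenfold range within the exponential phase. If the estimates hold steady, fix any one of those thresholds for the survey.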